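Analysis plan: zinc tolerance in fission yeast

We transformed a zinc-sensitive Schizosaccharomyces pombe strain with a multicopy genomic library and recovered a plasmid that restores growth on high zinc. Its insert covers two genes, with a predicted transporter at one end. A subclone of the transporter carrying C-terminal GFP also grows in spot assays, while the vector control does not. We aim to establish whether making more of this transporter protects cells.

The deciding comparison will use the complete, untagged transporter. A library fragment that ends within a gene adds vector-encoded residues to the protein, and GFP also changes its end. Both existing plasmids could therefore protect through an altered terminus.

1. We will sequence both insert–vector junctions and locate the native start and stop codons. Any frame entering the vector will be translated to its first stop, recording residues lost and gained.

2. We will clone the untagged gene from wild-type DNA, with its own promoter and 3′ UTR, into the library vector.

3. We will spot it beside the library plasmid, GFP fusion, and empty vector on the same zinc plates. Comparable rescue will support a dosage effect.

4. If it fails, we will test a rebuilt library variant and the full-length protein with an unrelated tail, keeping promoter and 3′ UTR identical. Rescue by both will implicate terminal alteration, without establishing a mechanism.

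Our report will name the exact protective allele. Pending step 3, we will claim only that the GFP fusion is sufficient.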